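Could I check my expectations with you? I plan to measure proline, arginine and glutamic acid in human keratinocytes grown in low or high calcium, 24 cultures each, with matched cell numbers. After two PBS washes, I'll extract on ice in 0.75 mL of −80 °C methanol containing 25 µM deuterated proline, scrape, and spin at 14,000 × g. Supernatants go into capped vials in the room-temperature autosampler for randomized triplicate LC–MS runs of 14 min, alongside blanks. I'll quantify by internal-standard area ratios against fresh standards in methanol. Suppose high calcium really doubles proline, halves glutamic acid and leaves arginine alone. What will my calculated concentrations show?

Your 48 extracts, injected three times at 14 minutes each, need about 34 hours before blanks and standards, so the wait in the autosampler deserves a look. Methanol can esterify carboxyl groups, and glutamic acid can cyclize to pyroglutamate. Both reactions are slow at room temperature without added acid, while methanol precipitation and spinning should remove nearly all the activity of enzymes such as arginase. Evaporation from capped vials is modest and is corrected by the internal standard, whose carbon-bound deuterium is stable here. To hide a twofold change, losses would have to be large and concentrated in one group. Small losses spread across a randomized sequence will only add scatter.

The PBS is less inert than it looks, because residual salt enters the extract and can suppress ionization relative to clean methanol standards. Deuterated proline corrects this well for proline, but less well for arginine and glutamic acid, which elute elsewhere and may also be less completely recovered in cold methanol. Their absolute values could be off by tens of percent, as a rough estimate. Both groups get the same washes and solvent, however, and the washes remove the differing medium calcium, so this bias should largely cancel in the comparison.

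High calcium also makes keratinocytes more cohesive, which might affect scraping. But methanol disrupts their membranes and releases free amino acids whether or not the sheets break apart, so a recovery difference approaching twofold is implausible.

Your calculated concentrations should therefore show proline roughly doubled, glutamic acid roughly halved and arginine essentially unchanged in high calcium. Proline will have the most reliable absolute value. If you also need accurate absolute concentrations for the other two, check them by standard addition or use their own labelled standards.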